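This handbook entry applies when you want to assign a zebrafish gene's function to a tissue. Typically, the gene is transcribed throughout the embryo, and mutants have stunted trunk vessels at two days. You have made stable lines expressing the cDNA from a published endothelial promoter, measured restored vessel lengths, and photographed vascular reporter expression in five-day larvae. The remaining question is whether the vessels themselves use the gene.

1. Define when the gene must act. Vessels scored at two days reflect earlier specification and sprouting.
2. Image your exact promoter fragment's reporter in whole embryos throughout that period. This matters most, because transient expression in neighboring tissue could rescue vessels yet vanish by day five. Independent lines share that risk.
3. If other tissues express it, repeat the rescue with a cleaner driver. In C. elegans, for example, the "excretory-specific" pgp-12 and glt-3 promoters also label other embryonic tissues, making T28H11.8 preferable. Only imaging will show whether your fish promoter behaves similarly.
4. Check the replacement's onset, because late expression makes failed rescue ambiguous.
5. Test necessity by endothelial depletion, verifying that neighbors retain the protein.
6. Include driver-only and tag-only controls for any degron, since either component may cause defects. Worm ZF1 tags, for instance, trigger early somatic degradation by endogenous ZIF-1, so proteins needed then require zif-1(gk117).
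7. Write "consistent with endothelial action" until a validated driver, specific depletion or mosaic analysis supports autonomy.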